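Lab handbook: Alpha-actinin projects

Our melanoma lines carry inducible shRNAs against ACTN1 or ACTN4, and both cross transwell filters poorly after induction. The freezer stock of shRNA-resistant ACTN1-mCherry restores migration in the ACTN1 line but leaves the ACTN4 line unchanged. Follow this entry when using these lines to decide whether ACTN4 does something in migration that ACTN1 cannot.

1. Retest the failed rescue with untagged ACTN1 before claiming distinct functions. This step matters most. An mCherry fusion may retain enough activity to rescue its own knockdown completely, yet too little to replace ACTN4 in the same assay.
2. Build shRNA-resistant, untagged ACTN1 and ACTN4 with a separately expressed fluorescent marker, so you can identify expressing cells without altering either protein.
3. Give both lines empty vector, each untagged construct and the fusion in parallel wells. This provides baselines and self-rescue controls.
4. Compare expression by immunoblot, because a low dose can mimic tag interference.
5. Score migration against both unrescued knockdown and control cells to distinguish partial from full recovery.
6. If untagged ACTN1 rescues ACTN4 loss, report substitution at that dose. Claim an ACTN4-specific role only if ACTN1 fails despite adequate expression and self-rescue, while ACTN4 succeeds.
7. Assess other readouts and the reverse swap separately, because their answers may differ.

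Tagged and untagged proteins often agree. How often they differ is poorly known, so let the parallel wells decide.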